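A cell biologist naturally assumes that signal in the tubulin region comes from tubulin. Yet in cells expressing the enzyme TTLL11, an antibody against glutamate chains also detects an unidentified protein between α- and β-tubulin. Including it flatters mutants that modify tubulin poorly.

A DNA chemist may similarly assume that a slow band of guanine-rich DNA contains several strands. Certain one-stranded folds run there too, because their loops slow them. In each field, a location on a gel has more than one possible occupant.

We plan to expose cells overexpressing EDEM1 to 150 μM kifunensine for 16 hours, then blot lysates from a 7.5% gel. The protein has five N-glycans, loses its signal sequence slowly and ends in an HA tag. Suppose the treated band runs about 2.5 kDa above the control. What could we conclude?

The only evidence would again be location. Agreement with a prediction cannot choose between explanations that predict the same thing.

| Observation | Usual reading | Alternative | Overestimated |
|---|---|---|---|
| Tubulin-region signal | Tubulin | Neighbouring protein | Activity |
| Slow DNA | Several strands | One folded strand | Strand number |
| Higher EDEM1 | Mannose, 0.8–3.2 kDa | Signal sequence, 2–4 kDa | Glycan contribution |

Since 2.5 kDa fits both ranges, we could conclude only that the protein migrates more slowly. Under these conditions, a shift in EDEM1 outlasts N-glycan removal, so mannose is at most part of the answer. Delayed signal cleavage is plausible but unproven.

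To go further, run both denatured lysates with and without PNGase F on one gel, placing the digests together and confirming complete digestion. The glycan contribution is roughly 2.5 kDa minus whatever gap remains. Report any remainder as unexplained by mannose, and call signal retention a hypothesis until a direct method, such as N-terminal mass spectrometry, confirms it.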